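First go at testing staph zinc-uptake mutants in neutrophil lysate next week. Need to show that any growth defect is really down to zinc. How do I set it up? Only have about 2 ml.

The key test is whether adding zinc restores mutant growth to the parent's level while another metal does not. Use 50 µl cultures containing up to 25 µl lysate in half-area 96-well plates.

- Spend about 300 µl on a pilot with the parent and your strongest mutant in 12.5, 25 and 50% lysate, with 0, 10 or 50 µM ZnSO4. Choose the least lysate that gives a clear gap and the least zinc that closes it.
- Then compare no addition, zinc and equimolar manganese, since calprotectin withholds both. Four strains in duplicate on three days need 0.9 ml at 25% lysate. At 50%, run three strains. Include a complemented mutant if you have one.
- Run the same conditions with lysis buffer replacing lysate, to show that the defect depends on lysate.
- Preculture in low-zinc medium, wash and inoculate at about 100,000 CFU/ml in RPMI with 1% Chelex-treated casamino acids. Plate small samples at 0, 6 and 24 hours at 37 °C, since cloudy lysate distorts OD.

Keep EDTA, including that in protease inhibitor cocktails, out of the lysate, and freeze single-use aliquots.

Compare mutant-to-parent ratios, because zinc can also help both strains by occupying calprotectin and freeing manganese. If everything dies regardless of zinc, dilute the lysate further to get below its killing activity.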